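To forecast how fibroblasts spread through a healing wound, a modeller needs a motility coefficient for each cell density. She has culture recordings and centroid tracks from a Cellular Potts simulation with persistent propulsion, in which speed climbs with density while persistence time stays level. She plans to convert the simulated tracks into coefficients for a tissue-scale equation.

For a two-dimensional persistent random walk, D = v²τp/2, with speed v and persistence time τp. Doubling v therefore quadruples D.

Speed comes from displacement of the centroid, R = Σxᵢ/N, over a cell's N pixel positions. Neither this average nor the size penalties require those pixels to touch. Fragments can therefore carry R through blocking neighbours, inflating v in crowds without necessarily lengthening τp.

Consequently, count connected components per cell and rerun every density with only a connectivity constraint added. The speed trend may invert, so calculate D from unbroken cells.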